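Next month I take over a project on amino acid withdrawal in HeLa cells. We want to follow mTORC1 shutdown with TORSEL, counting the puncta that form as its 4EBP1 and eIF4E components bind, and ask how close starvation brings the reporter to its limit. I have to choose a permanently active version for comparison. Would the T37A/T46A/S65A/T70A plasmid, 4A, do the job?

First I should get a reporter in which all the 4EBP1 serines and threonines are alanines. That must include the four major sites, since changing only the others leaves a wild-type response.

Using 4A would be quicker, but the cytosolic 4A reporter picks up extra puncta under Torin1 in 293T and U2OS cells. If it also sits below the limit in HeLa, I would make partial shutdown look complete. The effect isn't established for HeLa or for starvation, and labs don't all get the same answer, but none of that makes 4A safe. The full mutant is my starting point, with a pilot in our cells.

For that pilot, I'll give wild type and both mutants 12 hours of vehicle or 50 nM Torin1, with starved wells alongside. I'll compare cells of similar fluorescence, recording puncta per cell and the share exceeding ten. To qualify, 4A would have to equal a responsive, Torin1-treated wild type both with and without drug.

I'll plan the starvation series around the full mutant and request it today.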